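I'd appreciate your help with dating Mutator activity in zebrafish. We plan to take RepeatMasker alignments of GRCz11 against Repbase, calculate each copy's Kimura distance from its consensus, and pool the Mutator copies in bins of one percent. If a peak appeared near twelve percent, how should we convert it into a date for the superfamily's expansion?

Age is roughly divergence from the consensus divided by the neutral substitution rate, but that dates a Mutator expansion only if the copies are Mutators. Repbase's purportedly autonomous zebrafish entries fail to match transposases of Mutator-like elements (MULEs). You could get a convincing peak without a single confirmed MULE in it.

1. Extract the consensus of every family feeding the histogram and translate all six frames.

2. Search against trusted transposases from varied MULEs and other superfamilies, including hAT and P, with your entries excluded. The deciding evidence is which group the catalytic DDE domain matches best.

3. Run withheld intact and decayed MULEs alongside them. If these are missed as well, a failed search cannot overturn a label.

4. For noncoding families, try first to connect them to a validated family by shared ends and matching target site duplication length.

5. Pool only families with a MULE domain or a clear connection. Reclassify clear matches to other groups, and plot the remainder by family name as unconfirmed.

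If supported families remain, date their peaks as Mutator activity. Otherwise, state "none confirmed" and give ages for the individual families without calling them Mutator.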